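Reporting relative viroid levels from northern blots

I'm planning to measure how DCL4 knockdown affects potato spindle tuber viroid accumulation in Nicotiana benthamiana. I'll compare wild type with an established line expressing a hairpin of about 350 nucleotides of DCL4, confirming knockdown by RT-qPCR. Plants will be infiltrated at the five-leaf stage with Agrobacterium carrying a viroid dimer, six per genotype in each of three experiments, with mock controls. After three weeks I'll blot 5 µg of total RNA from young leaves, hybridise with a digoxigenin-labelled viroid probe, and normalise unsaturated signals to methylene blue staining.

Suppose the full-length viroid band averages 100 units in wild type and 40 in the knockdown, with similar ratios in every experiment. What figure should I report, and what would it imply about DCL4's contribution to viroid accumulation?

The full-length band measures viroid RNA that hybridises to the probe, relative to the mostly ribosomal RNA stained by methylene blue. With unsaturated signals, the ratio between genotypes is a fair measure of relative abundance. Transcripts from the Agrobacterium dimer could also hybridise, but young, uninfiltrated leaves should contain overwhelmingly replicated viroid. Without systemic infection, those lanes would be essentially blank, like the mocks.

A lower signal could also arise if small RNAs from the hairpin happened to silence the viroid directly. A 350-nucleotide hairpin and a roughly 360-nucleotide viroid offer a few hundred thousand alignments across both strands, against about four trillion possible 21-nucleotide sequences. The chance of a perfect match is therefore roughly one in ten million. Allowing a few mismatches raises this considerably but leaves it small, and a matching RNA would still need to be abundant and effective against a highly structured target to remove 60% of it. This is an unlikely explanation, and a sequence alignment would readily check it.

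The direction may seem surprising, since losing a defensive Dicer should increase the viroid, and an irrelevant one should leave both groups near 100. However, Dicers compete for substrates, so reducing DCL4 can give DCL2 and DCL3 more access to viroid RNA and produce more effective silencing. A decrease is thus biologically reasonable.

The figure to report is a knockdown to wild-type ratio of 0.40, meaning 60% less full-length viroid, or a 2.5-fold reduction, in young leaves at three weeks, with an interval from the three experiments. It implies that normal DCL4 levels favour viroid accumulation overall under these conditions. It does not mean that DCL4 accounts for 60% of replication, because the knockdown is partial and the blot cannot distinguish effects on replication, movement and degradation.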